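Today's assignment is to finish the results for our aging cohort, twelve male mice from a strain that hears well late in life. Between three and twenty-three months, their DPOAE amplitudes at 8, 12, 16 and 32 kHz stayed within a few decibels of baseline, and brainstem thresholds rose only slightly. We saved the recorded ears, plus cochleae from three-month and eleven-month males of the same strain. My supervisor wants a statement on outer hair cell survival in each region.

A quick draft saying "little cell loss throughout" could overstate survival two- to fourfold. Mice like ours can sustain emissions with only a quarter to a half of the local outer hair cells, and brainstem thresholds may give little warning. Perhaps the survivors suffice, or more basal cells contribute. I trust the lower frequencies least, because the apex can go first. Those magnitudes rest on one strain, so I need our own counts.

I will stain whole mounts from all three ages with phalloidin and myosin VI, then image from apex to base, noting distances and covering every tested place. Inner and outer hair cells get separate tallies per 100 micrometers, with extra fields in patchy stretches. Dividing each older density by the mean young density at the same place and multiplying by 100 gives percent survival.

Then I will plot survival beside amplitude change. A mismatch calls for checking the mapping and neighboring fields. If the low count holds, I will report extensive loss despite maintained emissions.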